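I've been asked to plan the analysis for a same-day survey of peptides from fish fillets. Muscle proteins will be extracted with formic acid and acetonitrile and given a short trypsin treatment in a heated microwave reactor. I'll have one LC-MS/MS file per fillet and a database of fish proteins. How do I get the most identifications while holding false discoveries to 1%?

Such a quick digest makes me question the usual cap of two missed cleavages. For similarly treated Gram-negative bacteria, a cap of five typically finds two to three times as many peptides. That isn't established for fish muscle, and results at two can't tell me, since anything more heavily undercut goes unscored.

I'll try five first, then rerun that fillet's file at two, three and four, with the false discovery rate and remaining settings untouched. Given a substantial rise, I'll raise the cap for the survey. Without one, I'll stay at two.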